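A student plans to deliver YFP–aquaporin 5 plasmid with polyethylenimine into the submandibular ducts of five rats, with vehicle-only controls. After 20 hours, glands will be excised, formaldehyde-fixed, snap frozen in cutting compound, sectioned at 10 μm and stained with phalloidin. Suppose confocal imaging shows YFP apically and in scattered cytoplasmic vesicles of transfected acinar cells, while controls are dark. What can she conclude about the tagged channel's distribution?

Let's go through what touches this channel, starting with the processing. Formaldehyde crosslinks proteins but can also cause some membrane blebbing, and freezing can leave ice holes. To manufacture our result, though, these steps would have to move an integral membrane protein into discrete compartments inside the cell. Once fixed, it has little freedom to move. Cutting compound and sectioning do not drive endocytosis, and permeabilisation for phalloidin extracts lipid without sorting protein into vesicles. Serious damage would show as tears, voids and a broken apical actin outline, so with intact acini this explanation is unlikely.

Next we have polyethylenimine, which enters endosomes and can stress cells. Could we be seeing autofluorescent granules or lysosomes? Dark controls at the same settings, together with puncta in cells that also have apical YFP, argue strongly against that.

Finally, we have the tag and the plasmid. YFP can alter sorting, and strong expression at 20 hours can populate both biosynthetic and degradative compartments. That could appreciably change the vesicular share compared with native aquaporin 5. However, our question concerns the tagged channel itself, and those would still be its real locations.

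So she can conclude that, 20 hours after delivery, YFP–aquaporin 5 localises to the apical region of transfected acinar cells, consistent with apical membrane targeting, and also occupies cytoplasmic vesicles. The images do not tell us what those vesicles are, which way they are travelling, or whether the native channel is divided in the same proportions.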